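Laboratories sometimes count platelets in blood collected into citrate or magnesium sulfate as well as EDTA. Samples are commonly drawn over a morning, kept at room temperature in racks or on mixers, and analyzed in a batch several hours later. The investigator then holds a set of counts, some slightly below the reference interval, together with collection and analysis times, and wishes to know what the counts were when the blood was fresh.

First establish whether each tube stood still or was rotated, because delay alone does not predict the loss. Continuous rotation, however gentle, produces clumps that even fluorescence counting cannot resolve into single platelets. Over three hours, citrate loses about 15% standing but about 30% rotating, well beyond the conventional 10–20% allowance. Magnesium sulfate loses almost nothing upright, yet a quarter to a third when rotated. EDTA counts remain nearly unchanged.

Next, confirm the counting mode and multiply citrate results by 1.1 unless dilution has already been corrected. Divide by one minus the fractional loss for the matching conditions. A corrected citrate fluorescence count of 133 × 10⁹/L after three hours of rotation thus suggests 133 / 0.70, or about 190. Such mildly low results probably represent normal counts.

Report the measurement, identify the estimate as approximate, and confirm with fresh blood analyzed promptly. These allowances rest on limited evidence, and individuals differ widely. Check local handling by comparing paired still and rotated tubes with their own baselines, beginning at 15 minutes.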